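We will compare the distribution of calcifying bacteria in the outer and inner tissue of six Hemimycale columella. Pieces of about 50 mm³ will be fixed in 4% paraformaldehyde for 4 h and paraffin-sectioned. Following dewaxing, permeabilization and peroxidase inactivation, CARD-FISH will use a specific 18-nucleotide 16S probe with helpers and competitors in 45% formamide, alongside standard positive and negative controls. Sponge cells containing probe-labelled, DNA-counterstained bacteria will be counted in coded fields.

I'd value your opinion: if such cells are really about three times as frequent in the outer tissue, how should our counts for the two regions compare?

You should count about three times as many bacteria-containing cells per unit area in the outer tissue as in the inner, with individual sponges scattering around that ratio.

Both regions receive the same fixation and hybridization, and sectioning exposes both directly to the reagents, so missing a similar fraction of cells in each leaves the ratio intact. Coding the fields keeps expectation out of the scoring.

Sponge autofluorescence or surviving peroxidase could distort the ratio if either produced false positives in numbers approaching the true inner count. That is unlikely here. Peroxidases are inactivated, amplified CARD-FISH signal is normally well above tissue fluorescence, and a signal only counts if it coincides with DNA-stained bacteria inside a sponge cell. Background bright and common enough to alter a threefold difference would also be obvious in your negative controls.

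The design is sound as it stands. Calculate an outer-to-inner ratio for each sponge and treat the six animals as your replicates. For equal areas surveyed, roughly three quarters of the positive cells should come from outer tissue.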